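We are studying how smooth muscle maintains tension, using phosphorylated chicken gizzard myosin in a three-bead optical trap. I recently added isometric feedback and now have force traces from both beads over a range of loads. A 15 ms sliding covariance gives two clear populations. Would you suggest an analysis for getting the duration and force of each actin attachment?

Your two populations arise because the beads move together through the free filament, and bound myosin suppresses that shared motion. Feedback meanwhile steers one trap, loading its motor bead until myosin releases. With cardiac myosin, covariance sometimes surges for several milliseconds while that load persists, so even peak-to-peak detection reports a release that never happened. Lifetimes shrink, and baselines get read under load. Whether gizzard myosin does this needs checking, so plot covariance alongside force.

Fit two Gaussians per trace and mark excursions from the unbound mean to the bound mean and back. If you see such surges, review every interval between excursions before doing anything else. Treat two excursions as one attachment only when the interval is under 30 ms, double your window, and motor-bead force does not fall back within the noise of the nearby unbound level.

Afterward, apply a 30 ms dead time to both event selection and fitting. Average force between points 2 ms inside each boundary, subtracting the relaxed post-release level.

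Try several interval limits, and measure your new loop's response time, because sluggish feedback can disguise quick rebinding as continuous attachment.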